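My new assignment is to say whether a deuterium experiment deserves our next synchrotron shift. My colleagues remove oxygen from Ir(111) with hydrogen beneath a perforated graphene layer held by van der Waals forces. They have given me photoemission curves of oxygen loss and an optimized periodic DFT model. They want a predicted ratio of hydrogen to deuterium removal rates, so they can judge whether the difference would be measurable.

Barriers calculated beneath a weakly held layer depend on its lateral registry, and the registry during reaction is usually unknown. One step can move by roughly 0.7 eV while another hardly changes. That could switch the controlling step, and with it my isotope ratio. Immobilizing the graphene would merely bury the assumption and deny it room to lift, so I should bracket its behavior.

First, I generate every state from the supplied geometry in two versions. In one, the graphene relaxes completely and I note how far it drifts. In the other, each carbon keeps its starting x and y while z adjusts. Adsorbates and upper iridium layers move in both.

Next come nudged elastic bands, with each version's energies kept apart and bare iridium as the reference. I use low oxygen coverage for hydrogen dissociation and intermediate coverage for making water. I also trace hydrogen entering and water leaving through a perforation, since entry could govern the rate whatever happens underneath. The highest point on the hydrogen adsorption and desorption path serves as its transition state.

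Then I calculate free energy barriers for each isotope, including zero-point energies, and apply k = (k_BT/h) exp(−ΔG‡/k_BT) with the proper pressure and site area factors. Two isotopes and two film treatments make four kinetic solutions.

To identify the controlling steps, I multiply each forward and reverse pair by a common factor, which preserves equilibrium. To check for trapped water, I estimate its coverage as formation rate per site divided by escape constant. I compare hydrogen rates with the photoemission curves, along with apparent activation energies if the temperatures allow, though this may not single out either treatment.

Finally, I report both isotope ratios. If both are measurable, I support using the shift, and if neither is, I advise against it. If only one is, I give the range and say the calculation cannot settle the decision.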